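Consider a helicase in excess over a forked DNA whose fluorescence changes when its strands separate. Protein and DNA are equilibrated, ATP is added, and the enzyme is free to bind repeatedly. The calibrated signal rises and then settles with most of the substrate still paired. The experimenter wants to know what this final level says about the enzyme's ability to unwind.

In a simple model, forks open at rate u and re-form at effective rate r. Then dF/dt = u(1 − F) − rF, giving a plateau of u/(u + r). Because u can depend on the enzyme's preincubation, one plateau cannot establish fast reannealing or an inherently weak helicase.

Therefore change only that history. Compare enzyme plus DNA, started with ATP, against enzyme plus ATP and magnesium, started with DNA, matching incubation times and final concentrations. The latter can roughly double the plateau, even for monomers. Evidence covers only one helicase, so measure both for yours.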